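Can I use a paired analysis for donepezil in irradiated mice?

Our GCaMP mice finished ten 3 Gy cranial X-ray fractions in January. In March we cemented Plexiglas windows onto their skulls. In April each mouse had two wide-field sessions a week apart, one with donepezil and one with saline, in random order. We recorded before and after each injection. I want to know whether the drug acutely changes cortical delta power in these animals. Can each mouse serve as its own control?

Wide-field recordings are made from light that has crossed the skull, cement, and window, so a change between recordings can come from the cortex or from those layers. With radiotherapy, the concern is that X-rays can degrade a Plexiglas and cement window that is already on the head. The baseline and follow-up are then seen through different optics, and shams do not share the damage.

Your mice finished irradiation in January and got their windows in March. Those windows were never exposed, and only an injection separates each baseline from its follow-up. Go ahead with the paired analysis.

Correct the fluorescence for hemoglobin absorption and calculate power at 0.5–4 Hz, using periods of comparable behavior. For each session, take log(power after/power before). Subtract each mouse's saline value from its donepezil value, then test those differences against zero and report the mean with a confidence interval. The mouse is the unit of replication. This estimates the drug's acute effect in previously irradiated animals, which is what you asked.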